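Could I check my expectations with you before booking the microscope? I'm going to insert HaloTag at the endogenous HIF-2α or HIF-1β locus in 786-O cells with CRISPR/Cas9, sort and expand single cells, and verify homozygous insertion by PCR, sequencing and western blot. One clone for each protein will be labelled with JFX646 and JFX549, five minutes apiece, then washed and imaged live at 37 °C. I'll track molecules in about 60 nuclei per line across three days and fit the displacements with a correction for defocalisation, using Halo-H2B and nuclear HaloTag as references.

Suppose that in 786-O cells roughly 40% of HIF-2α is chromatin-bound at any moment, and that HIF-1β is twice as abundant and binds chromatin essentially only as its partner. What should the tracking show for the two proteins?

Your tracking measures the fraction of labelled molecules moving as slowly as chromatin, so the size of each pool matters. For every 100 HIF-2α molecules, 40 are bound, and they hold 40 of the 200 HIF-1β molecules with them, giving 20%. That arithmetic suits 786-O cells, which lack functional VHL and HIF-1α. HIF-2α is therefore stable in ordinary oxygen and is the dominant partner.

I would consider whether something else could look bound. Even a protein with no chromatin affinity yields a few slow tracks, and fast molecules leave the focal plane sooner, inflating the apparent bound share. Your defocalisation correction addresses the latter, while nuclear HaloTag shows what no specific binding looks like, roughly 5 to 15%. Halo-H2B should give the upper reference, roughly 70 to 85%. HIF-1β will be nearer the floor, but should be distinguishable with 60 nuclei. Incomplete labelling reduces the number of tracks without changing the fraction, provided bound and free molecules label alike.

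With one clone per protein, clonal variation could also masquerade as a protein difference. To erase this gap, though, the HIF-1β clone would need about twice the bound HIF-2α or half the HIF-1β. Modest drift is plausible, but a twofold shift is much less likely in verified homozygous knock-ins, and an abundance change that large should show on your westerns beside the parental line. I would expect clone choice to move the result by a few percentage points while preserving the contrast.

You should see about 40% bound for HIF-2α and about 20% for HIF-1β, with the remaining 60% and 80% diffusing, and both proteins lying between your references. The lower HIF-1β fraction represents the same number of bound molecules in a pool twice as large. I would go ahead with the plan.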